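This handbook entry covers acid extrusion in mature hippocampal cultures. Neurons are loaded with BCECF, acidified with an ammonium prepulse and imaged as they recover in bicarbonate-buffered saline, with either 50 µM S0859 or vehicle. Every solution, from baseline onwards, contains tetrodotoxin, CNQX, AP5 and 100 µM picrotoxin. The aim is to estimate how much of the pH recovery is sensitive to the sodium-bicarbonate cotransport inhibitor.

S0859 can block GABA-A responses at this concentration, which confuses experiments whose readout depends on those receptors. Here picrotoxin blocks them throughout in both groups, so that action has essentially nothing left to remove. Run the ordinary comparison of drug and vehicle.

1. Equilibrate the saline with 5% carbon dioxide and keep temperature and flow steady. Transport is sensitive to temperature, and loss of carbon dioxide changes the bath pH.

2. Record a stable baseline, exciting at about 490 and 440 nm. Subtract background before taking the ratio, which largely corrects for differences in dye loading. Keep illumination low to limit damage.

3. Apply 20 mM ammonium chloride for about five minutes, then withdraw it. Ammonia leaves the cells quickly and leaves protons behind, producing the acid load.

4. Introduce S0859 or matched vehicle at a fixed time before withdrawal and maintain it during recovery. This ensures that treatment is present when acid extrusion is fastest. Alternate treatments between sister coverslips so that drift over the day affects both equally.

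5. Calibrate with nigericin in high-potassium solutions of known pH, because the ratio depends on the optics. Clean or replace the tubing afterwards, since residual nigericin disturbs later recordings.

6. Measure the recovery slope at the same intracellular pH in both groups, as extrusion speeds up with acidity. If you need a flux, multiply the slope by the total buffering capacity at that pH.

7. Calculate the sensitive fraction as 1 − rate_drug/rate_vehicle. Average cells within each coverslip and repeat across independent cultures, because neighbouring cells share their conditions.

Report the result as the S0859-sensitive component of recovery, the usual pharmacological estimate of sodium-bicarbonate cotransport, and list the bath composition in the methods.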